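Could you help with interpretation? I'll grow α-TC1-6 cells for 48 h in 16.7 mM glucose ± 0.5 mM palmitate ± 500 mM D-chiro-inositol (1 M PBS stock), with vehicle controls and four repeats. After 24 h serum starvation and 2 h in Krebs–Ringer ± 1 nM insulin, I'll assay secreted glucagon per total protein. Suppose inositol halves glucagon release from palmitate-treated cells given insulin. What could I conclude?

The inositol concentration needs checking first. At 500 mM, or about 90 g/L, it adds roughly 500 mOsm/kg to medium that is normally near 300. Cells would shrink within minutes, whereas accumulating protective osmolytes takes hours and is unlikely to compensate for that load. Over 48 hours I'd expect growth arrest and extensive death, worsened by palmitate and subsequent serum starvation.

A 1 M stock also makes up half the culture volume, halving amino acids and serum unless you replace them. Your PBS vehicle matches that dilution but not the osmolality. Normalizing to protein won't rescue the comparison, because survivors may have depleted glucagon stores, and returning them to isotonic buffer causes a second osmotic shock. These effects could easily change release twofold.

As written, you couldn't conclude that inositol restores insulin sensitivity, since osmotic injury is the likeliest explanation. Check whether you meant 500 µM, which adds only about 0.5 mOsm/kg and 0.05 percent PBS and is unlikely to be toxic. I'd run roughly 0.1 to 1 mM with matched mannitol, measuring viability and cellular glucagon. If inositol then increases the percentage suppression by insulin in palmitate-treated cells, that would support improved insulin responsiveness.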